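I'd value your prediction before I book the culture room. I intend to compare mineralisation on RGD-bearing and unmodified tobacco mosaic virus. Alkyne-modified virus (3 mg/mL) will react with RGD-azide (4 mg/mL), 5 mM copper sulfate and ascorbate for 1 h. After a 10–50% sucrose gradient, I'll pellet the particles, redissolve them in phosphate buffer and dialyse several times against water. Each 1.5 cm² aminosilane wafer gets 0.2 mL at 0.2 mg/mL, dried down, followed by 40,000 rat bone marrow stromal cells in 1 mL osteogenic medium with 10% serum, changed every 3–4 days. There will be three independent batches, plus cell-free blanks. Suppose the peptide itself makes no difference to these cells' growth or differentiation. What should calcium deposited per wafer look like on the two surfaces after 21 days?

Let's start with what could separate the surfaces if the peptide does nothing. Only one virus has met copper, so we might worry about poisoning those cells. Each wafer gets 40 µg of virus, or roughly 2.3 nmol of coat protein. Even if every subunit kept one copper ion and released it all into 1 mL, we would have about 2 µM, whereas toxicity in serum-containing medium generally takes tens to hundreds of micromolar. We would need ten or more ions per subunit to survive the gradient, pelleting and dialysis, which is unlikely. Serum also binds copper, and each feed removes some.

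Next, a calcium measurement responds to any retained calcium, whether or not cells deposited it. Could the coating supply that signal? A couple of bound ions per subunit gives us only about 0.2 µg, against roughly 70 µg available in each millilitre of medium. Nucleation of calcium phosphate could contribute more, especially with glycerophosphate present. But both coatings are mostly the same protein, covered in the same serum, and RGD adds little net charge, so we have no good reason to expect a large difference. The cell-free blanks for each coating will show that background.

So we should expect about the same calcium per wafer on both surfaces at 21 days. Provided the cells differentiate normally, both should be clearly above their blanks, with any gap within batch-to-batch variation. Residual copper is unlikely to shift that, and you can book the room with the plan as it stands.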